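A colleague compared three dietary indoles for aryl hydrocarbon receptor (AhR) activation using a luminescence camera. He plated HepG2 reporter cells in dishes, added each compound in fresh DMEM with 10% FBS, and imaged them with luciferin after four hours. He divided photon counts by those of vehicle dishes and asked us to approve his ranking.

The ranking needs another experiment, because his vehicle dishes may already be strongly induced. Whatever the detector, DMEM can lift AhR reporter output a few hundredfold above PBS, even after dark storage, and FBS counteracts this unreliably. He should rinse new dishes and repeat the four-hour exposure in warm calcium- and magnesium-free PBS and, separately, pure adult human serum. After checking attachment and viability, he should normalize to matched vehicle within each fluid. Vehicle dishes in medium will reveal his own background. He should report two rankings, as the indoles may change places.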